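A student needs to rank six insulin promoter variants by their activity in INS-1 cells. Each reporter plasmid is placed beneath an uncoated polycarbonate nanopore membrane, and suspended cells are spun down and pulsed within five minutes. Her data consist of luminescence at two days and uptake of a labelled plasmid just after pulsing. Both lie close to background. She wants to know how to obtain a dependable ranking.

Begin with how the light arises. Above background, signal is roughly proportional to N × f × a, where N counts remaining cells, f is the fraction receiving plasmid, and a is expression per recipient. Promoters affect a, but when f approaches zero, every variant reads as noise. Low immediate uptake identifies f as the problem.

Next, write f ≈ c × s, where c is the chance of covering a pore and s is the chance of then receiving DNA. Pores per cell equal porosity × (cell diameter / pore diameter)². At 0.6% porosity, a 10 µm cell covers about 15 pores of 200 nm, so c is already high. Centrifugation supplies that coverage, whereas s probably requires rapid adhesion and sealing, an explanation that remains inferred.

She should therefore change the surface, applying about 12 nm of alumina by atomic layer deposition at 90 °C. PVP is a poor substitute, as is fibronectin at this delay, on limited evidence. She should confirm improved uptake against uncoated membranes at five minutes, count N at 48 hours, and only then rank promoters.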